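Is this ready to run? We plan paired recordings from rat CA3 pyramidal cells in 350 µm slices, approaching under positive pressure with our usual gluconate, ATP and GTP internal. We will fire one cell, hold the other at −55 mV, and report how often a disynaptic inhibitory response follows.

Best answer: Your pipettes will release fluid onto the circuit before you measure it, and a tool that touches living tissue can shift even the control value. That matters only if the chosen readout responds to the exposure.

Direct excitation between CA3 pyramidal cells does appear to respond. Standard patching can find 1% connectivity or less, where nucleotide-free pipettes or voltage imaging give 4–5%, possibly because leaked ATP and GTP suppress those synapses. Anyone counting such connections should test for this before blaming biology or severed axons.

You, however, are counting inhibition relayed through an interneuron. On the available evidence, that barely differs with and without the nucleotides in this preparation. So keep your usual internal and go ahead. Divide directions showing disynaptic inhibition by directions tested, and report that fraction as your measure of inhibition.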